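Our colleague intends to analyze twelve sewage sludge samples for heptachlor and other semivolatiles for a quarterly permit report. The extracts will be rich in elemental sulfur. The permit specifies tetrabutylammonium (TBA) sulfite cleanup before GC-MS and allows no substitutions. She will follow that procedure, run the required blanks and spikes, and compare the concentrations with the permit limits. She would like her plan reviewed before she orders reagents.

Follow the prescribed TBA sulfite procedure exactly, because the permit makes it a condition of an acceptable result.

A reviewer would have grounds to object if she were free to choose and had dismissed copper only because of the pesticide warning in EPA Method 3660B. That warning concerns powder. Coarse granules, activated with acid and rinsed, leave around 80–90% of heptachlor in clean solvent after overnight refrigeration. They also leave fewer semivolatiles badly recovered than sulfite does, although typical recovery is similar. In an open method development project, those facts would justify trying granules first and checking recovery and sulfur removal in spiked sludge extract.

Here, substitutions are forbidden. Copper results would be rejected however good their recovery, so a side-by-side test would consume extract without changing her choice. Her required blanks and spikes will show whether the batch meets the quality criteria, and she should handle any failures as the permit's method directs.

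The plan is approved as written, and she can order the sulfite reagents.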